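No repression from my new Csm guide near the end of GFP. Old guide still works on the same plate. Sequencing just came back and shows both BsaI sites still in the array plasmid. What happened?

You almost certainly picked empty parent vector. Correct Golden Gate assembly removes both BsaI sites, so your new guide hasn't been tested yet.

1. Check that the read shows the original placeholder between the sites, then screen six to eight more colonies by PCR, using a spacer oligo as one primer.
2. If all are empty, check the oligo overhangs and reanneal. Phosphorylate the oligos if the backbone was dephosphorylated.
3. Reassemble with fresh BsaI and ligase buffer, then digest again with BsaI to remove surviving parent. Plate a control without insert to gauge background, and sequence before retesting.

While you're cloning, confirm the spacer is antisense to the mRNA and make a backup near the start of GFP, in case the late site represses weakly.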